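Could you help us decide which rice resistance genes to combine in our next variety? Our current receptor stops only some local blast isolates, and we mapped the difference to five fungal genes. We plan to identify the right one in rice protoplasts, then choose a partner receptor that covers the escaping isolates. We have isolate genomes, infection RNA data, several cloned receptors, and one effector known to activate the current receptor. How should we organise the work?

Build your first screen to detect rescue from death as well as death itself. Escaping isolates may still make the recognised effector while carrying a suppressor at your locus. Mapping cannot see an effector that never varies, and candidate-plus-receptor wells cannot reveal a suppressor. You could discard the very gene your breeding decision depends on.

1. Locate the effector and compare its presence, sequence and expression across isolates. An intact, expressed copy in escaping isolates suggests suppression. If it lies inside the interval and its variation explains infection, suppression tests matter less.
2. Clone it, along with both classes of allele for every candidate showing any protein or expression difference. Remove signal peptides for intracellular recognition.
3. Confirm that receptor plus effector kills rice protoplasts, since another species may lack signalling partners. Lower the receptor DNA if it kills alone.
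4. In the same preparation, measure the viability reporter for receptor alone (B), receptor plus effector (D), receptor plus each allele, and receptor plus effector plus each allele (S). Add matching receptor-free wells. Keep effector dose constant and replace missing components with neutral DNA.
5. Calculate (S − D)/(B − D) separately for each preparation. Zero means no rescue and one means full rescue. Even partial rescue supports suppression if only the escaping isolate's allele gives it and neither allele alters the baseline. Receptor-dependent death from only the blocked isolate's allele indicates ordinary recognition.
6. Check that the assayed alleles predict infection throughout your collection, leaving other variants unclassified. Binding data cannot substitute for the death assay, because unrecognised variants may bind too.
7. If you find a suppressor, test it against your possible partners. One may recognise it, which would make that receptor a promising choice. Confirm that death persists with both receptors present.

Nobody knows how often suppression explains such loci, and these assays rely on overexpression, so verify the chosen combination in plants.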